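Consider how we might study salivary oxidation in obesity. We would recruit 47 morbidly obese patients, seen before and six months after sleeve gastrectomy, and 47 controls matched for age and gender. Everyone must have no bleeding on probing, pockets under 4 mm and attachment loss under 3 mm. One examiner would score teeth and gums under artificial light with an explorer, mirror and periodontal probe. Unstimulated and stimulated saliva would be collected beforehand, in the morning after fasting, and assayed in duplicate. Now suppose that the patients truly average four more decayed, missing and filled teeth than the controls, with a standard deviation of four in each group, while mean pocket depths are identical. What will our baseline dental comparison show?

The dental difference has to pass through recruitment, examination and averaging. At recruitment, the periodontal criteria could remove people with the worst mouths and narrow a gap present in the wider population. However, they set no limit on decayed, missing or filled teeth, and healthy gums are compatible with extensive past caries. A true four-tooth difference among eligible participants therefore reaches the examiner intact, and collecting saliva beforehand changes neither tooth counts nor pocket depths.

At examination, missing teeth and most fillings are readily counted, while some early or interproximal decay will be overlooked in both groups. A rough scoring error of one tooth per person would raise the standard deviation only from 4 to about 4.1. Erasing the gap would require a group-specific error of several teeth per person, which is implausible with one examiner using one method. Probe readings vary by about a millimetre at individual sites, but averaging over sites and people removes most of that noise.

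In the final comparison, the standard error is 4 multiplied by the square root of 2/47, or about 0.83 teeth, rising to 0.85 with the assumed scoring error. The expected difference is thus about 4.7 standard errors, giving over 99% power at the usual 5% threshold.

The baseline comparison should show about four more affected teeth in the patients, with a 95% confidence interval of roughly 1.7 teeth either side and probably p below 0.001. Mean pocket depths should be similar. The groups will be periodontally comparable but clearly different in caries experience.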